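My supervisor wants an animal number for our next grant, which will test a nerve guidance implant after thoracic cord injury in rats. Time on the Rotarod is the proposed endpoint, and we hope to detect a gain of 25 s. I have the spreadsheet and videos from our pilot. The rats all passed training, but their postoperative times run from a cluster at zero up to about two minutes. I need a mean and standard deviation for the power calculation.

I should classify each pilot trial as attempted or refused before calculating anything. Refusals entered as zeros usually inflate the variance and shrink the apparent gain. I will fix the criterion first, forepaw grasp with effort to stay on, and have the videos coded blind, since it is unvalidated. Attempts, including failures at 0 s, supply my standard deviation. I will divide the resulting group size by (1 − p), where p is the fraction of rats making no attempt. The grant will specify this rule, plus a second analysis counting refusals as zeros.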